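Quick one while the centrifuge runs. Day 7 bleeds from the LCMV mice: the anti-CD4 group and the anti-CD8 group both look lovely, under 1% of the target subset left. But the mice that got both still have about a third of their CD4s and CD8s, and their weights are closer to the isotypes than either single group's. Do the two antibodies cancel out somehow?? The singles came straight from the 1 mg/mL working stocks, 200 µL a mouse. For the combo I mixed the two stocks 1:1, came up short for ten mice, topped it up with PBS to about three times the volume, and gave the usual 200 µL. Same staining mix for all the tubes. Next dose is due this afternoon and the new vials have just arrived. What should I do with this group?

They aren't cancelling out. The combo mice got about a sixth of the dose. Mixing 1:1 took each antibody to 0.5 mg/mL, and the threefold top-up took it to about 0.17 mg/mL, so 200 µL delivered roughly 33 µg of each instead of 200 µg. That fits the partial depletion, and the surviving T cells would explain the more isotype-like weights, since they drive much of the weight loss in LCMV.

If you keep dosing them, give 200 µg of each antibody this afternoon. With 1 mg/mL stocks, that is 400 µL of the 1:1 mix i.p., with no extra PBS. For ten mice, mix 2.4 mL of each to allow for syringe losses. Check the concentration on the new vials first, as they often come much stronger and vary by lot. If your protocol limits you to 200 µL, bring each to 2 mg/mL and mix those 1:1.

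A full dose now won't undo the first week, though. These mice had T cells through priming and expansion, so they can't serve as your double depletion from the start. I'd keep them, dose properly and record them as partially depleted through day 7, with full dosing thereafter. Bleed again in two or three days, using staining clones that the depleting antibodies don't block, and get absolute counts if you can. Expanded effectors can be harder to clear, so if they're still above a few percent, check the new stock in a couple of uninfected mice. If late depletion tells you nothing useful, save the antibody for the repeat.

For the real comparison, run a fresh combo group at full dose from before infection, alongside isotypes and ideally both singles, with the control matched to 400 µg total IgG. Your current single groups are still good. Write the recipe as micrograms of each antibody per mouse, and make 20% extra so nobody needs to top it up.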